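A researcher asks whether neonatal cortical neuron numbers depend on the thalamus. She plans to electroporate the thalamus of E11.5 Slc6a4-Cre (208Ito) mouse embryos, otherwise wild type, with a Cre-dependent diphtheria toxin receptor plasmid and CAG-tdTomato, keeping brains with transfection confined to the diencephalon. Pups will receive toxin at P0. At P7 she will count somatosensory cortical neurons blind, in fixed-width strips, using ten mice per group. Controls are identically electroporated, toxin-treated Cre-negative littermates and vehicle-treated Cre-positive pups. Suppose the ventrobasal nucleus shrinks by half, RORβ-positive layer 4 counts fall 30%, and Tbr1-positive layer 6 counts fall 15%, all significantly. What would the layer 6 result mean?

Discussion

Start by asking whether the toxin could have killed layer 6 neurons directly. Slc6a4-driven Cre activity need not be exclusive to the sensory thalamus, and can include raphe and some deep cortical neurons. With a receptor allele carried in every cell, that would be a serious confound. Here, however, the receptor comes only from a plasmid, and the retained brains have transfection confined to the diencephalon. Cortical excitatory neurons arise in the telencephalon, so even those expressing Cre have no receptor construct to activate.

Next consider injury that needs no introduced receptor. Mouse cells are naturally very resistant to diphtheria toxin, and any catalytic fragment escaping from dying thalamic cells has no efficient way into cortical axons. The toxin-treated Cre-negative littermates account for surgery, nonspecific toxicity and leaky expression, while the vehicle group accounts for Cre and the receptor themselves.

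Then check whether geometry could create the deficit. Fixed-width strips measure neurons beneath a given stretch of surface. If deprived cortex expanded less tangentially, the same neurons would crowd into fewer strips and raise the count, which would tend to hide a loss. Radial thinning alone would not lower a count spanning the whole layer.

Finally, ask whether an effect outside layer 4 makes biological sense. Layer 6 neurons receive thalamic input and send axons to the thalamus, so ventrobasal ablation removes both a source of input and a target. They are born well before P0, which excludes reduced production. The change must concern their later maintenance, whether survival or continued Tbr1 expression, and a smaller effect than in layer 4 is entirely plausible.

The 15% fall is therefore best read, with good confidence, as a real secondary consequence of thalamic ablation: neonatal somatosensory cortex needs an intact thalamus to keep its normal complement of Tbr1-positive layer 6 neurons. That answers her question for this population, while leaving open whether the cells die or lose the marker, and whether input or target loss is responsible.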